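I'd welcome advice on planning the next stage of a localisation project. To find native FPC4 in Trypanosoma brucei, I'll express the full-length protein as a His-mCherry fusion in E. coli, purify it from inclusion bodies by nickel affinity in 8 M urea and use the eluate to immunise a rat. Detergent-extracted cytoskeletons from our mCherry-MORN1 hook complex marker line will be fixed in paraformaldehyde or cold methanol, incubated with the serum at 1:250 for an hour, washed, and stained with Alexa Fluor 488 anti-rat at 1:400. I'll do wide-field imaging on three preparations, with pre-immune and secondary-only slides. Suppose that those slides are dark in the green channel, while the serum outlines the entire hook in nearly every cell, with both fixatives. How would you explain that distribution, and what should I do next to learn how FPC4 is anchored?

Let's start with what the rat sees: His tag, mCherry and FPC4. Staining with serum raised against a fusion normally works because the cells contain nothing resembling the fusion partner. Our cells break that assumption, because they carry mCherry on MORN1, concentrated along the whole hook and retained after extraction.

How much antibody would that attract? mCherry is a foreign protein of about 27 kDa, so we should expect a substantial response, and nothing in the protocol removes those antibodies. Purifying in urea is little protection, since some epitopes are linear and some protein may refold. At 1:250, anti-mCherry antibodies could easily produce the entire pattern, with either fixative.

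Our controls cannot catch this. Pre-immune serum predates the mCherry response, and the secondary-only slide contains no rat antibody. Their darkness does dismiss bleed-through from mCherry into the green channel, since both slides contain the marker.

So the likeliest explanation for the full hook outline is that the serum is staining mCherry-MORN1. Real FPC4 signal could lie underneath, on part of the hook or beside it, but these images cannot locate it, and anchoring experiments would risk merely tracking MORN1.

Next, we should stain untagged parental cytoskeletons alongside the marker line. We should also deplete the serum against His-mCherry, or affinity-purify it against FPC4 lacking both tags, checking by blot that recognition of mCherry-MORN1 is gone. Whatever staining remains should fade after FPC4 RNAi and agree with endogenous FPC4 carrying an unrelated tag, such as Ty1. Once we have that validated position, we can test anchoring by depleting MORN1 or the neighbouring collar protein BILBO1, looking early before the structures collapse, and by asking which FPC4 truncations still target correctly and survive extraction.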